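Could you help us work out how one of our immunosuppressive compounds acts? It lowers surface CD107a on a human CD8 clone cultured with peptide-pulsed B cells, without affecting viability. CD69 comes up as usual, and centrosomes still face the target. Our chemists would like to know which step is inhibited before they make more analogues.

Most people would add PMA and ionophore to the coculture and, if inhibition persisted, declare an exocytosis inhibitor. However, those drugs replace TCR signals while leaving robust release dependent on integrin contact. An adhesion inhibitor could behave identically, sparing both CD69 and centrosome movement.

Compare compound and vehicle at 90 minutes in medium, stimulants (10 ng/mL PMA, 1 µM A23187), pulsed B cells, and both. Subtract stimulants-only CD107a from the combined value. Selective loss of that increment suggests failed contact. A weaker stimulants-only signal suggests impaired secretion, if vehicle cells clearly exceed background.

Then measure the fraction of all T cells forming conjugates by two-colour flow, and ask whether ICAM-1 still boosts release when it shares a bead with peptide-MHC. If either fails, test ICAM-1 adhesion and pulling on DNA tension probes. Move to granule assays once contact passes.

This reasoning rests mainly on mouse cultures, and reports are mixed. Check in your clone that 10 µg/mL LFA-1-blocking antibody reduces the increment relative to isotype.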